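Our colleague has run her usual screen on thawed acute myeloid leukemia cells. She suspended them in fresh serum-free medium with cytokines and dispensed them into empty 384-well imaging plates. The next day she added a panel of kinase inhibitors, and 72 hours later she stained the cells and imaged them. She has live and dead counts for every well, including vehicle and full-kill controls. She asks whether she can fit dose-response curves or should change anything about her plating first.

Normalize her live counts to the vehicle wells on the same plate and fit the curves as usual. Her plating needs no change.

Fresh serum-free medium is a concern when primary leukemia cells are added onto a stromal monolayer. That layer can detach and form mixed clumps that spoil the counts, and suspending the cells in stroma-conditioned medium reduces the risk. Her cells went into empty plates, with cytokines for support. There is no feeder layer to detach, so preparing conditioned medium would add work and undefined ingredients for no reason.

The ordinary analysis goes as follows.

1. Overlay the software's outlines on a selection of images from control and treated wells, and confirm that single cells are found and correctly called live or dead.
2. Check that the vehicle wells contain enough live cells, that their replicates agree, and that they are well separated from the full-kill wells.
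3. View the counts as a plate map to reveal edge evaporation or dispensing faults, and record the reason for any well that is excluded.
4. Divide each well's live count by the mean live count of that plate's vehicle wells. Counts are preferable to the percentage alive because dead cells can disintegrate and disappear from the image.
5. Fit a four-parameter logistic curve against log concentration for each inhibitor, and inspect the fit alongside its data points.
6. Report the half-maximal concentration with its uncertainty and the greatest effect reached. If a curve never reaches half inhibition, state that the IC50 exceeds the highest tested dose.
7. Confirm the most important hits with another aliquot if material allows.

Provided the routine checks pass, she can report these values as the responses of her sample in cytokine-supported culture and keep using fresh medium for the next screen.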